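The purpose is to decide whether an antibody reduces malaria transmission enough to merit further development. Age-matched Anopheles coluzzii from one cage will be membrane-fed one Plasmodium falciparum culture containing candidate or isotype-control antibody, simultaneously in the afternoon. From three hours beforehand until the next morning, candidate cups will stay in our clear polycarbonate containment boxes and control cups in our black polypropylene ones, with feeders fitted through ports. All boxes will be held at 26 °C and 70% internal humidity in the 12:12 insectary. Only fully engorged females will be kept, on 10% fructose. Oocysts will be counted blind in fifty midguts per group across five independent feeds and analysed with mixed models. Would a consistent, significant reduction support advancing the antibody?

Both groups receive the same parasite culture at the same time and come from one mosquito cage, so differences in gametocyte quality or mosquito age should not favour either antibody. The isotype control covers nonspecific effects of added immunoglobulin. Keeping only fully engorged females removes most of the variation from partial meals, while blind counting and five independent feeds give you reasonable protection against scoring bias and chance.

The boxes deserve a closer look because they follow the treatment every time. Different plastics might retain heat or moisture differently, and early parasite development is sensitive to temperature, but you hold them at the same temperature and internal humidity. Neither plastic touches the blood, so adsorption of antibody or leaching into the meal is also an unlikely explanation.

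Light, however, passes through one box and is blocked by the other. Candidate mosquitoes will experience a normal afternoon and dusk, while controls will enter darkness three hours before feeding and stay there until morning. Anopheles are night feeders whose activity, digestion and immune defences respond to light and circadian timing. The groups could therefore take in identical parasites but offer them different midgut conditions during fertilisation and ookinete development, when most parasites are lost. Selecting engorged females does not equalise that physiology, and it could select different subsets if darkness encourages feeding. If the dark-held controls are more permissive, an inactive antibody would appear to reduce oocysts. I cannot be sure of the direction or size of that effect, but it would recur in all five feeds, and a mixed model cannot separate two factors that always occur together.

As designed, even a consistent, significant reduction would not be enough to advance the antibody. I am certain of the confounding, and consider the resulting bias a credible risk. Put both groups in the same type of box under the same lighting, with positions randomised for each feed. A substantial reduction under those conditions would support further development.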